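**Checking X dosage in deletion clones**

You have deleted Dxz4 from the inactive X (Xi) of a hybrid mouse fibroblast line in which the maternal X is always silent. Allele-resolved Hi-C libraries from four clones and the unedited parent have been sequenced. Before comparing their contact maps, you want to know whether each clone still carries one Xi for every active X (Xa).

Make the estimate from interchromosomal (trans) pairs only. Intrachromosomal (cis) pairs overcount the Xi, enough to mimic an extra copy in roughly a fifth of cells. Autosomal normalization misses this X-specific excess, and dividing by the parent is unreliable because refolded clones can be more inflated.

1. Keep deduplicated trans pairs with mapping quality of at least 30 at both ends, excluding Xi–Xa pairs.
2. Assign each end by its own variants.
3. Inspect each autosome's maternal/paternal ratio and drop clear outliers.
4. Calculate Xi/Xa = (maternal X/paternal X) / (summed maternal autosomes/summed paternal autosomes).
5. Compare any departure from 1 with the spread of equally normalized autosomes. Expect about 2 for Xi gain, 0.5 for Xa gain and 0 for Xi loss, with mixtures in between.

If an all-pairs excess disappears in trans, suspect a contact artifact. The evidence comes from a few related lines and one protocol, so confirm with genomic DNA or ChIP input where possible. Distinguishing 1:1 from 2:2 requires a karyotype or X-paint FISH.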